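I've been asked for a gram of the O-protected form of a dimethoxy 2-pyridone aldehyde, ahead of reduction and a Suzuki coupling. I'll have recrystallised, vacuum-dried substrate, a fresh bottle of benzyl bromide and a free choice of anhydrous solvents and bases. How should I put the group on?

Moisture would be most people's worry, but everything is supplied dry. The real decision is whether to trust a stock rule for a nucleophile with two sites. Rules like that become unreliable when the electrophile reacts unlike those on which they were built. Chloromethyl ethyl ether, perhaps because it is oxocarbenium-like, can give only N-alkylation of such pyridones with silver, spoiling a later LDA addition to a ketone. That reagent calls for DIPEA in DMF.

Mine is benzyl bromide, which has no oxygen on the reacting carbon and makes no acetal. It is a textbook halide for the silver rule, so the precedent applies directly.

I'll use silver carbonate and a slight excess of the bromide in toluene, warm it in the dark until the pyridone is consumed, then filter and purify the O-benzyl ether as usual.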